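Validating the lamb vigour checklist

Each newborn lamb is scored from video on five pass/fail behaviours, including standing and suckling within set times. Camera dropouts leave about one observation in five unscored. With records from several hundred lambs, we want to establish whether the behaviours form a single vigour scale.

1. Keep unscored behaviours blank. Entering the likeliest outcome for that lamb and behaviour removes chance variation, so a correct Rasch model often fails its fit test, even when refitted and even with random dropouts.
2. Fit the recorded outcomes by marginal maximum likelihood, then test fit. This keeps false rejection much nearer its intended rate.
3. Where filling is unavoidable, draw a pass with probability 1/(1 + exp(difficulty − vigour)) for lambs with at least three scores. Drawing retains the variation that the test expects.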